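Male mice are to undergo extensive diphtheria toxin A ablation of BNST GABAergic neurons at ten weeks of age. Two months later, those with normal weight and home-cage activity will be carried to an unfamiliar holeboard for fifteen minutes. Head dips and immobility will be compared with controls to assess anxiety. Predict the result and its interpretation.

Model answer. The experiment infers emotion from inactivity long after inhibitory cells have been eliminated. Excitatory networks that escape inhibition can seize, and movement is depressed afterwards, so inactivity has more than one possible source.

The network at risk is the posterior basolateral amygdala. Ablated mice may dip less and stay still longer, which could be mistaken for anxiety, although the size of any such effect is unknown.

Expect epilepsy in most of them, since it can emerge within one to two months of this lesion, probably through disinhibition. Novel environments appear to elicit seizures, so health at home is no assurance. Interpretation requires synchronized video-EEG in both groups, from several home-cage days through the transfer and holeboard session. Check immobile bouts for discharges and subsequent flattening, report seizure incidence, and compare scores with and without ictal and postictal time.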